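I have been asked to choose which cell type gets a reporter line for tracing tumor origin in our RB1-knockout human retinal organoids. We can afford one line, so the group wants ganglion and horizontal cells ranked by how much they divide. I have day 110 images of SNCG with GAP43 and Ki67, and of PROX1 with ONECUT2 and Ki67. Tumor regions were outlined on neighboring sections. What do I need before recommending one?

These images arise from antibodies labeling whichever cells contain their targets, and dividing RB1-null cone precursors make SNCG and PROX1. Neurons could therefore appear to multiply while their share falls. My second markers may be affected too, and neighboring sections cannot identify individual cells.

Before ranking anything, I will stain nuclei, Ki67, one lineage marker and a cone marker together, checking that the cone marker labels tumor and spares control neurons. I will calculate Ki67 fractions among lineage-positive, cone-negative cells and tally double positives separately. Our reporter may belong in cones.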